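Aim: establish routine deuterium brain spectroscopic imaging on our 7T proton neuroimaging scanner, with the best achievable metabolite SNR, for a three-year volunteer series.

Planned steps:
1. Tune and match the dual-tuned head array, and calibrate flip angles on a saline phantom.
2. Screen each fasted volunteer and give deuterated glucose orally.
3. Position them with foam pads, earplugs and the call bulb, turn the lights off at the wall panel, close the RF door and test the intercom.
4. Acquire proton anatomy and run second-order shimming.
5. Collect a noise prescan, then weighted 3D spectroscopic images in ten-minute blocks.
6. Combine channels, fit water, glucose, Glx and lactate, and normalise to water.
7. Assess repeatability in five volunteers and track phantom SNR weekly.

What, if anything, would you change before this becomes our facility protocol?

Your metabolites will be present at only a few millimolar or less, on an insensitive nucleus, so small losses matter. Doubling the noise amplitude would make a ten-minute block need forty minutes.

Relaxation is forgiving, since deuterium T1 values of roughly 50 to 350 milliseconds permit rapid averaging. Proton shimming carries over because both nuclei experience the same field. Saline calibration is also reasonable with head-like loading, as the transmit field is fairly predictable at this low frequency.

The noise floor is less certain. Deuterium resonates near 46 MHz, whereas your room was presumably qualified near 298 MHz. Switching supplies and LED drivers can be quiet at the higher frequency yet noisy at the lower one. Turning the lights off helps only if the panel actually cuts power to their electronics, and the RF door cannot exclude sources inside. The prescan helps channel weighting but would accept persistent interference as normal, as would weekly phantom tracking.

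The water reference also changes during the measurement. Natural deuterated water gives roughly 10 mM of signal. A typical dose of 0.75 g/kg of doubly labelled glucose supplies roughly 14 mmol of deuterium per litre of body water, so releasing even a fifth raises your reference by about a quarter. That happens over the same hour or two in which Glx accumulates. Ratios to concurrent water would therefore flatten the curves and depend on whole-body metabolism, while potentially looking quite repeatable.

I would make two changes. First, survey noise at the deuterium frequency with a loaded coil, comparing normal scanning conditions against lighting and accessories isolated at their supplies, and remedy any excess. Second, acquire a natural-abundance water image before dosing and normalise to that, with matched positioning. I am confident that the rising reference risks bias. Interference is only a plausible risk in your particular room, but an afternoon of testing is worthwhile before you accept that noise floor for three years.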